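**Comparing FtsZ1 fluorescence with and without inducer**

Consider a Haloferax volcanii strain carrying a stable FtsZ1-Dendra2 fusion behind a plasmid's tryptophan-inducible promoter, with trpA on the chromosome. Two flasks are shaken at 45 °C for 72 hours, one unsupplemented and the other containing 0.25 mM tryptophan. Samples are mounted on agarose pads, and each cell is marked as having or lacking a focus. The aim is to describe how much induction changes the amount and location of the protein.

At 72 hours these cultures are stationary, and in that state the promoter leaks. Because a little FtsZ1 can probably assemble into a visible spot, most cells may score positive in both flasks. Yet uninduced cells typically contain several small spots, and induced cells one focus about ten times brighter. A yes-or-no score misses this difference.

Acquire all images with common settings that span at least a tenfold range without saturation. Report spot number, size and intensity alongside the score, and count rings separately. Plot cellular intensity (mean pixel value minus background) logarithmically beside that of plasmid-free cells. Add a labelled panel for the uninduced sample, starting its display maximum near one tenth of the induced maximum above background.

To judge localization, regrow the unsupplemented culture for 12 to 18 hours, inducing a parallel portion at dilution with up to 0.25 mM tryptophan. Image every 6 hours. Dim spots should clear by about 12 hours, whereas lasting bright foci suggest aggregation and call for weaker or briefer induction. These figures rest on one fusion and need checking locally.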